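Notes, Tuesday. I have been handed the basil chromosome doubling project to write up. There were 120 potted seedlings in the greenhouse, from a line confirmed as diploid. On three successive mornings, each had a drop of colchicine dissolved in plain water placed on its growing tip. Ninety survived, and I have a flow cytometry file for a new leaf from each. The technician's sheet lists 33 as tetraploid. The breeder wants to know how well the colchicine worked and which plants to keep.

Is there any reason not to credit the colchicine? I would hesitate over a yield of a few percent from explants shaken for days in liquid medium with solvent. That handling can give tetraploids and mixoploids with no drug at all, although how widely it happens is poorly known. Such a yield has to beat a matched solvent-only control, screened for ploidy, before it counts as a drug effect.

These seedlings stayed intact in their pots and got the drug in water. They never went through a shaken solvent bath, so that explanation does not apply. I can do the ordinary analysis.

1. I will check each histogram against the diploid reference. A tetraploid should have its first main peak at twice the diploid position. A small peak there in an otherwise diploid sample can just be cells preparing to divide.

2. I will count each plant once, keeping diploids, tetraploids, mixoploids and octoploids separate. Mixoploids stay out of the tetraploid total.

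3. I will give the yield both ways. If the technician's calls hold, it is 33/120, or 27.5%, per starting seedling, and 33/90, or about 37%, per survivor. The first figure tells the breeder how many seedlings to treat next time.

4. I will attach a binomial 95% confidence interval, which is roughly 20% to 36% for the yield per starting seedling.

5. I will report that 30 of the 120 seedlings, or 25%, died after treatment.

6. I will label the tetraploids for keeping and have later growth retested before crossing, since one leaf may not represent the whole plant.

Provided the histograms agree with the sheet, my report will say that the colchicine treatment turned a little over a quarter of the seedlings into tetraploids. I can write it from the data I have.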